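About four days after antibiotics end, a mouse's droppings can contain as many bacteria as ever. Someone who has tube-fed it donor faeces might declare the transfer complete. Yet numbers recover without any transfer, and the donor community needs about a week. A measure of how much is present can look perfect while the property that matters is missing.

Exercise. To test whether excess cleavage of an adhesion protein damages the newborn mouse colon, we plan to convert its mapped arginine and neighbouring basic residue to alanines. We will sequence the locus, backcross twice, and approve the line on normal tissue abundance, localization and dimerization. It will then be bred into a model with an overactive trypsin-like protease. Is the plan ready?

Solution. Approval rests on evidence that something is there, whereas interpretation requires that it does its work. Since useless and useful versions can give the same signal, such evidence errs towards optimism. The blot and stain are our bacterial count, and an intact epithelium is our established community. An inactive protein would pass inspection, damage the colon itself and suggest that preventing cleavage achieves nothing. Unlike the bacterial transfer, this problem will not improve with waiting.

Revise the design first. Experience with one adhesion protein shows that two alanines can produce a null-like mouse, although why remains uncertain. Glutamine at the mapped P1 arginine alone removes nearly all excess cleavage, so make that change and keep the neighbour. Then add survival, histology and gut permeability to the approval criteria, testing otherwise normal homozygotes alongside wild types and both the protease and substrate knockouts. Withhold any line resembling the substrate knockout from the rescue cross.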